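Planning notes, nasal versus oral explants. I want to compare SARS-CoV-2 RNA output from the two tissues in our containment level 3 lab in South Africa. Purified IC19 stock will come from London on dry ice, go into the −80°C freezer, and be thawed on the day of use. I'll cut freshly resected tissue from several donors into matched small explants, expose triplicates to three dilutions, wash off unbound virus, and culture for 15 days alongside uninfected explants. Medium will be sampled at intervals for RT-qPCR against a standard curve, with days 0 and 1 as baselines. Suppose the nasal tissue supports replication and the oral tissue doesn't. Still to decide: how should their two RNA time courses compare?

Let's follow a virion from London. On dry ice, carbon dioxide could enter its vial and acidify the stock on thawing. But it stays frozen in transit, the gas can dissipate during freezer storage, and it is thawed once and diluted into buffered medium. Any loss affects both tissues equally, and nasal growth would show that enough survived.

Next it lands on an explant. In nasal tissue it enters a cell, and progeny emerge within roughly a day. In nonpermissive oral tissue it may just stick, survive the washes and leach out. Its RNA can remain detectable long after infectivity is gone, but that finite carryover cannot produce a sustained, large increase.

Meanwhile, the cells may deteriorate over 15 days. Replication should show well before that, so we give the first week most weight.

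We expect nasal RNA to rise well above days 0 and 1, probably by orders of magnitude over roughly days 2–7, then plateau or decline. Lower inocula may peak later, and day 1 may already include progeny. Oral RNA should stay flat or fall towards the detection limit, depending on medium replacement, with residual levels tracking the inoculum. Uninfected explants should remain negative.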